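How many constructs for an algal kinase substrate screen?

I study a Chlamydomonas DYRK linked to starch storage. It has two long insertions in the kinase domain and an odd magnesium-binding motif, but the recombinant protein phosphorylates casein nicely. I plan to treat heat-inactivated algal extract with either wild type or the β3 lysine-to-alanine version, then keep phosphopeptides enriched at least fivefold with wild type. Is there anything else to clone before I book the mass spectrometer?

Yes, clone a few more candidates and measure them first. A DYRK this unusual can retain roughly half its activity without that lysine. True substrates would then be enriched only about twofold, and your cutoff would discard them.

Add an activation-loop tyrosine-to-phenylalanine mutant, a catalytic-aspartate mutant and changes at any atypical loop residues. Try reverting the odd magnesium-binding residue to consensus too, since that can actually cripple the enzyme.

Run a casein time course with wild type and pick a point in the linear range. Then test all the proteins together at equal amounts, including a mock purification, with enough repeats to distinguish a twofold difference. From an unsaturated image, calculate percentage activity as 100 × (mutant − mock) / (wild type − mock). Take a soluble, stable mutant that scores near zero into your screen.

The evidence for such tolerance is narrow, and how often it occurs is unknown. Your lysine mutant may turn out fine, and the casein assay will tell you cheaply.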